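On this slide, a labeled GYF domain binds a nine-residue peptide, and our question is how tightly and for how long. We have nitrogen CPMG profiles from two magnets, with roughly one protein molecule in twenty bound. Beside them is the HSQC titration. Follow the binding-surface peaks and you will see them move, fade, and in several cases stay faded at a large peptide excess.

You might expect such a small ligand to leave R2 unchanged. But a bound peptide can shuffle between poses, and peaks that stay faded, beyond any remaining free-bound broadening, are the clue. Force the two R2 values to match, and the program underestimates occupancy. Kd can rise about tenfold while |Δω| still agrees with the titration. Correct shifts cannot vouch for the population.

Instead, measure Kd from the titration under matching conditions. Add it to total protein P and total peptide L to get S, and hold pB at [S − √(S² − 4PL)]/(2P). Fit both fields with the Bloch-McConnell equations, sharing kex and letting each residue's |Δω|, free R2 and bound R2 vary. The off-rate is (1 − pB)kex, and its reciprocal is the lifetime.

Expect little gain in χ², but look for high bound R2 values where the peaks faded. Run the ordinary fit as well, and report both off-rates. The evidence covers very little ground, so comparing that fit's Kd with the titration is how you learn whether your system is affected.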